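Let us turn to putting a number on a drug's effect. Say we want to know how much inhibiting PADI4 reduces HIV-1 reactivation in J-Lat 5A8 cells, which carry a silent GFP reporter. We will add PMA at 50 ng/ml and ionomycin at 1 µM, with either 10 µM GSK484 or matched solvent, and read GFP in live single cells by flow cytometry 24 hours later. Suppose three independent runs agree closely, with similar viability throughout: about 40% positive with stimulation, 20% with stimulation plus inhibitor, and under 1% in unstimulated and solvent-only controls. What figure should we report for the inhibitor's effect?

Your positive fraction falls from 40% to 20%, so the relative reduction is (40 − 20)/40. Subtracting a background below 1% moves that only from 50% to about 51% at most, and similar viability makes selective killing an unlikely explanation.

You might wonder whether GSK484 wears off and merely postpones activation. For decay to distort this measurement, the concentration would have to fall below its effective range early enough for cells to make GFP by 24 hours. Rapid clearance in an animal does not imply that in a culture well, and you start at 10 µM, well above its biochemical potency. Any such loss would also tend to understate the inhibition. The treated cells could catch up later, but that would matter for a claim of lasting suppression and would leave your 24-hour figure intact.

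Report that 10 µM GSK484 reduced the frequency of PMA/ionomycin-induced reactivation by about 50% at 24 hours, from 40% to 20% GFP-positive live cells. That is an absolute drop of 20 percentage points, or a treated-to-control ratio of 0.5. Calculate the reduction within each run and give the mean and spread of the three.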